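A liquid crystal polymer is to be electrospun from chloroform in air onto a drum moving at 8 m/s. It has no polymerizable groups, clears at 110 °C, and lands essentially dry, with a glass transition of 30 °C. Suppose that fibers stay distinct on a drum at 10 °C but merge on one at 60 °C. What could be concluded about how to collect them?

Model answer. Fibers that can flow after landing call for asking what eventually stops them. If a reaction does, heat speeds the setting as well as the flow, and may help overall. That is probably why soft liquid crystal acrylates photocured in air can keep their shape and alignment better on a drum near 50 °C.

Such a benefit requires a cure to accelerate, and this polymer has nothing to polymerize. It holds its shape by becoming a glass. At 10 °C it is below its glass transition, whereas at 60 °C its chains can move and touching fibers can fuse.

The ordinary reading is correct: heat causes the merging, and the fibers should be collected on the cool drum.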